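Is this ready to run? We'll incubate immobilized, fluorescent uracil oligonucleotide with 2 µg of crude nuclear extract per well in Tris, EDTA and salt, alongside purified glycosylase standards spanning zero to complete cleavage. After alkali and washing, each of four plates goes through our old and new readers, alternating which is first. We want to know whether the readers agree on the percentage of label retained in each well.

**Best answer:** Most people would ask about bleaching between reads, but alternating the order keeps that from favouring either instrument.

What caught my eye was crude material beside clean standards, since a sample's other ingredients can depress its reaction while sparing the calibration. Without competitor DNA, nuclear extract gives weak excision that falls above roughly 0.5 µg per well, probably because other proteins coat the substrate. That may well happen on your plates.

To mislead you, though, it needs a conclusion that depends on how much enzyme the extract contains. Yours depends on two measurements of the same finished well. Any label left by suppressed cleavage is there for both readers to see, and your standards already cover the whole signal range. Run it as written, and plot each well's difference between readers against its mean.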